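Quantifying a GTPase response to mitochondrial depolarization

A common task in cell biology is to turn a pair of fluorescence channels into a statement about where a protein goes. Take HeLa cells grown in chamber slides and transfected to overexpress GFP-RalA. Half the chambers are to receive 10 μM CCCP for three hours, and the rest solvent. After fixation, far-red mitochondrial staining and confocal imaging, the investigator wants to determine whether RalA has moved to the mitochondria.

The metric must follow the position of the signal. Under these conditions RalA mainly forms puncta beside mitochondria. Overlap scores miss them, a finding drawn from bench experience rather than a quantified comparison. An unchanged score therefore cannot show that RalA stayed put.

Begin by viewing each condition and plotting both channels along lines that cross puncta and neighbouring mitochondria. Peaks that coincide are suited to overlap. Offset peaks, which are expected with CCCP, require a proximity measure.

One such measure starts with median filtering, top-hat filtering and thresholding of each channel. Average the two binary masks and scan them with a window of 64 × 64 pixels as a first setting. Score each window as its mean nonzero pixel value times the smaller channel-to-channel ratio, then average the nonzero scores for the image.

CCCP may crowd mitochondria and RalA vesicles independently around the nucleus, which would also raise this index. Compare randomly selected CCCP and solvent fields from independent experiments with the same index, and report an increase as relocalization near mitochondria.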